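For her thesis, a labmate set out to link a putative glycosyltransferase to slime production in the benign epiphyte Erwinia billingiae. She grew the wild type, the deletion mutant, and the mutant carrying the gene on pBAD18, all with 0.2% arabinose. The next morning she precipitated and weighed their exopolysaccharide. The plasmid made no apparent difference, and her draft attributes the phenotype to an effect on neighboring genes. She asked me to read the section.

I told her that the conclusion is premature. An oversupply of the right transferase can look just like its loss, and pBAD18 may provide a sufficient amount with no inducer at all. The two essential additions are an uninduced test and a wild type carrying her construct.

She should pair construct and empty vector in both backgrounds, start them without arabinose, and subculture into glucose-free medium at zero and 0.2%, preferably with doses between. Growth curves should guide harvesting at a shared phase, because overexpression can delay growth considerably.

Using polymer divided by cell density, she can express rescue at each dose as 100 × (C − M)/(W − M). Here C is the construct-bearing mutant, while M and W are the vector-only mutant and wild type.

Repeatable rescue at zero demonstrates complementation. If induction harms the construct-bearing wild type compared with W, failure at that dose cannot support her explanation. The basis for this warning is small, and some genes do need induction. If no dose succeeds, she should try a single copy driven by its own promoter.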